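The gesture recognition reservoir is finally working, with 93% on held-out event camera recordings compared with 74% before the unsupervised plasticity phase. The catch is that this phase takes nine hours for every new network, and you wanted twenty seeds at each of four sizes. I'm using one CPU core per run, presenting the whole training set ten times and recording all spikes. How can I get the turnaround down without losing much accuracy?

I'd run the seeds in parallel and shorten the plasticity phase. Eighty runs at nine hours is 720 core hours, or about two days on 16 cores with no loss of accuracy, though larger networks will take longer. Use one process per core, limit each to one thread, and check memory on the largest size first.

Ten passes may well be more than you need. On three seeds, save weights after half a pass and after one, two, four and ten, then freeze plasticity and fit the readout at each point. Choose the earliest within about one percentage point of the final score, using a validation split so your test set stays untouched. If two passes suffice, runs drop below two hours. Confirm this at the largest size, which may converge differently.

If plasticity shifted the excitation/inhibition balance, that alone may explain much of the gain. Scale inhibition in a fresh random reservoir to match the trained balance, leave plasticity off and refit the readout. Gestures may need learned sequence memory, so compare firing statistics and validation accuracy at each size. If they match, skip the phase for the remaining seeds, unless you're studying plasticity itself.

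Turn off full spike recording during plasticity, keeping just population rates and occasional weight snapshots. This mainly saves memory, but that lets you run more jobs. Cache the preprocessed events too, and profile a short run to check that you're using compiled code and updating synapses only on spikes.

If it's still too slow, try a class-balanced quarter of the recordings, or pool input pixels two by two, revalidating either change. A GPU simulator such as GeNN is worth the porting effort if the largest networks dominate. Launch five seeds per size first, so you see the trend early.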